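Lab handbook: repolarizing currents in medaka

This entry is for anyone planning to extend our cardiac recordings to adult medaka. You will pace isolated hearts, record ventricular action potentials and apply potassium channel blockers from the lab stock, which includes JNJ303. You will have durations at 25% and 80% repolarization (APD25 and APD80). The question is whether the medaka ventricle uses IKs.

1. Do not assign IKs from JNJ303 prolongation. In adult zebrafish, 10 µM prolongs the action potential while barely inhibiting the expressed zebrafish channel. Check for the same mismatch in medaka.
2. Voltage clamp oocytes expressing medaka Kv7.1, with and without KCNE1, over 0.01 to 100 µM blocker. Include chromanol 293B, since its block of zebrafish channels does not guarantee block here.
3. Give hearts 10 µM E4031 for 30 minutes to suppress IKr, then take a new baseline. Chromanol alone can do too little to see.
4. Add 100 µM chromanol, keeping E4031. Record at 10, 20 and 30 minutes beside hearts given each drug singly, to separate their effects.
5. Compare percentage APD80 prolongation with and without E4031. Approximate doubling is the zebrafish pattern, but it is statistically unproven and only suggests IKs.
6. Calculate APD80 minus APD25, because IKs block should lengthen this late phase.
7. Treat these doses as starting points, and a negative result as inconclusive. Name IKs when enhancement, late delay and medaka channel block coincide, and otherwise report prolongation alone.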